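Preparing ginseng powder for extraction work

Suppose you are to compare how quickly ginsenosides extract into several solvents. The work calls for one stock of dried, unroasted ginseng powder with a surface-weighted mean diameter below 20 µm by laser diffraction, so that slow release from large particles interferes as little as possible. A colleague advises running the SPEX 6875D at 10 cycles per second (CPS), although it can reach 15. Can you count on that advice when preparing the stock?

Yes. For this root in this mill, 10 CPS gives a surface-weighted mean of roughly 15 µm, about half the diameter obtained at 15 CPS. The reason is unknown, but the setting works without it being understood. Some coarse particles will remain.

1. Weigh equal loads into matching vials. The best rate is not established across different loads and vials, so keep both constant.

2. Set exactly 10 CPS. This choice matters most. Moving to 8 or 12 makes the powder at least half again as coarse, enough to miss your limit. At 15, size stalls after about four 3-minute cycles, and even three times as much grinding will not make up the difference.

3. Precool for 5 minutes and allow 1 minute between cycles. This is a workable schedule for chilling the sample.

4. Grind for four cycles of 3 to 4 minutes. Shorter cycles leave the powder coarser, while longer ones bring no benefit.

5. Size each powder by the same laser diffraction procedure. Calculate D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Record the 90th-percentile diameter as well, because it tracks the coarse material that will tend to extract last.

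6. If the powder is much coarser than expected, or you change the load or vial, compare rates before adding time. Mill equal loads from one batch at 8, 10, 12 and 15 CPS for four 3-minute cycles, at least twice each, mixing the order to guard against drift. Change to the finest rate only if it beats 10 by more than the spread between repeats. At the rate you keep, use the shortest duration beyond which size no longer falls.

7. Pool and mix the powders that meet the 20 µm limit, and draw every solvent's portion from that stock.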